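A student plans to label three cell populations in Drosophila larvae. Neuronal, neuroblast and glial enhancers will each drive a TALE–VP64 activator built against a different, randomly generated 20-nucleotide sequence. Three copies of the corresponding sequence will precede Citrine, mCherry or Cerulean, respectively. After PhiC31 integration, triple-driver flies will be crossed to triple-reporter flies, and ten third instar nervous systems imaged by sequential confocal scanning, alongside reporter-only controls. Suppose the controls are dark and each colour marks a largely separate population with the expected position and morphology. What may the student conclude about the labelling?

The main thing to consider is whether each activator could switch on another's reporter. Independently generated 20-nucleotide sequences will typically differ at about fifteen positions, far beyond the few mismatches a TALE tolerates. Substantial cross-activation would also put two colours throughout the same population, which you don't see. The same argument counts against serious spectral bleed-through, already reduced by sequential scanning, while the dark controls exclude appreciable reporter expression without drivers.

Some overlap could arise because activator and fluorescent protein made in a neuroblast persist in its daughters. That would give modest double labelling beside neuroblasts, but it would not undermine largely separate patterns with the right positions and shapes.

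The student can reasonably conclude that the three TALE–reporter pairs work together in one animal, giving driver-dependent, largely distinct labelling consistent with neurons, neuroblasts and glia, with no substantial cross-activation under these imaging conditions. Staining for Elav, Deadpan and Repo would be needed only for finer claims, such as the identity of individual overlapping cells or how completely each population is labelled.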